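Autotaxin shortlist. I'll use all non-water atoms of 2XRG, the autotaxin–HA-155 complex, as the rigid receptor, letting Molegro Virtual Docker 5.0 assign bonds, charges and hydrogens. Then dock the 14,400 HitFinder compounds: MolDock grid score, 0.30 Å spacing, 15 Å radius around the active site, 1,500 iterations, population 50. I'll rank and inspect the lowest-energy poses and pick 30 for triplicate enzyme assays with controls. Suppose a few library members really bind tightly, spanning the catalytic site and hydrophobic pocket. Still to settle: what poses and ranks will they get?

I start with what is actually in the receptor. 2XRG is a complex, so keeping all non-water atoms keeps the protein, its zinc ions and also HA-155. That inhibitor has its boron attached to the catalytic threonine beside the zincs, and its tail extends into the hydrophobic pocket. It occupies exactly the space that my true binders need. Molegro can import a ligand separately from the protein, but if I include those atoms in the rigid receptor as planned, assigning bonds and hydrogens won't remove them.

Could a compound squeeze in anyway? It would have to overlap HA-155 along much of its length, and even a softened steric potential would penalise that heavily. Nothing in the receptor can move aside. Meanwhile, the 15 Å radius offers other places to settle, including the pocket entrance, nearby surface grooves and accessible parts of the tunnel. The run will finish normally and return respectable-looking energies.

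I also wonder whether 1,500 iterations will sample flexible compounds adequately, and whether the score will favour large molecules. Both can shuffle ranks, but they are secondary here, since no amount of searching will find a pose in a filled site.

So I expect the real binders to get wrong, peripheral poses, perhaps packed against HA-155 itself, with ranks largely unrelated to their affinity. They might get a slight lift from size or lipophilicity, but with only 30 picks from 14,400, about 0.2%, I would probably miss them all. Before running, I would delete HA-155, including its boronic acid group, restore the threonine hydroxyl, keep both zincs and remove any crystallisation additives from the site. I would then check that the cavity is open and that redocking HA-155 roughly recovers its position, allowing for the missing covalent bond. The true binders could then adopt spanning poses and be enriched, though they still wouldn't be guaranteed a place in the top 30.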